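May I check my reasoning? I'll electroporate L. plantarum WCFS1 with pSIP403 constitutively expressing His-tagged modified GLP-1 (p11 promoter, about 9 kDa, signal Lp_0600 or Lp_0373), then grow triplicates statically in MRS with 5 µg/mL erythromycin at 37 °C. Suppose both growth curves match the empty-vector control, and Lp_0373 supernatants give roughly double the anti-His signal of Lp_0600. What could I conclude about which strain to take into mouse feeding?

I'd take the Lp_0373 strain forward, since it releases roughly twice as much tagged peptide with no detectable growth cost.

The host, promoter, cargo and tag are the same, which leaves the signal peptide as the natural explanation. Could the extra signal just come from more cells, or from cells bursting? Matching growth curves mean that supernatants harvested at the same time represent about the same biomass. Enough lysis to double the signal would probably also show as a lower or falling optical density, and both strains track the empty vector. So I'm comfortable reading this as better secretion per cell, with the twofold figure being approximate, as antibody signals usually are.

The growth result also suggests that you aren't paying for that output with a sickly strain, so preparing equal viable doses should be straightforward. How much active peptide reaches the mouse is what the feeding study will tell you. For choosing between these two, equal growth and higher output are good grounds for Lp_0373.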